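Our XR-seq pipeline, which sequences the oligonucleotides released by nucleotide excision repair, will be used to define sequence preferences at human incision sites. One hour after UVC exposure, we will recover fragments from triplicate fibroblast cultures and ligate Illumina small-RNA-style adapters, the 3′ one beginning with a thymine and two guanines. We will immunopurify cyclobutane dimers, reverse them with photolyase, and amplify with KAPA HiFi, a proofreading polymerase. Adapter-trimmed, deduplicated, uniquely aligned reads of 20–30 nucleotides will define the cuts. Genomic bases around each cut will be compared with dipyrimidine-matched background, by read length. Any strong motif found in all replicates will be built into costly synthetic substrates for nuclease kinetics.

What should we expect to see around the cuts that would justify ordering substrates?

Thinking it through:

Excision nucleases are positioned mainly by the repair bubble, cutting roughly twenty nucleotides before the lesion and five or six after it. I therefore expect pyrimidines at a fairly fixed distance from the 3′ end, with modest preferences at the cuts. Could the lesion itself masquerade as a motif? The dipyrimidine-matched background and separation by length largely handle that. Ligase preferences could also favor certain terminal bases, although these would lie inside the read.

Would a motif just outside the read be safer, since ligase never saw it? Only if the read ends where the fragment did. The primer recognizing the 3′ adapter typically ends in bases complementary to the adapter's opening thymine and two guanines. Its tip can pair with the same triplet inside a fragment, and a proofreading polymerase can remove unpaired 3′ bases and extend imperfectly annealed intermediates. Such events are rare, but each creates a perfect template for later cycles. The genomic triplet then becomes the start of the apparent adapter, and trimming removes it. After alignment, it sits immediately beyond a false cut. Trimming on very short adapter matches could do the same, though reading well into the adapter makes that unlikely.

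How would this look across lengths? Shortening moves molecules from the abundant peak near 26 or 27 nucleotides into sparsely populated shorter classes, so the motif should strengthen in short reads. Would the safeguards remove it? These products align uniquely, survive deduplication and recur in every replicate, because the chemistry is shared.

I see a substantial risk that the strongest motif will be a thymine and two guanines just beyond the apparent 3′ cut, and if so, I would be fairly sure it is an artifact. Before ordering, remake one library with different adapter ends and matching primers. Only a motif that keeps its identity and position through that change, including in full-length reads, would justify buying substrates.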